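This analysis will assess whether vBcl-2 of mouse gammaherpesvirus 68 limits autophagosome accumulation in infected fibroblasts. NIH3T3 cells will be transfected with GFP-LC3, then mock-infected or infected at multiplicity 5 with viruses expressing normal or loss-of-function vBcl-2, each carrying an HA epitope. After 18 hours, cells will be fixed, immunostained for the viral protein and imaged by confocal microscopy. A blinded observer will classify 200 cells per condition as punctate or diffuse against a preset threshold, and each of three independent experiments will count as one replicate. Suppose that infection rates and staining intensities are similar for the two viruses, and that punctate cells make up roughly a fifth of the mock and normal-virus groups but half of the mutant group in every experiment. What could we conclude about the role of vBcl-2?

Both versions of vBcl-2 carry an HA epitope, and a tag can sometimes impair a small protein that works by binding partners. For that to mislead us here, it would have to create or conceal the difference between the viruses. The tag is common to both, however, and the virus with tagged normal protein holds punctate cells at the mock level, so that protein is evidently active. Any partial impairment would tend to narrow the gap with the mutant. The tag therefore does not alter the interpretation.

Similar infection rates and staining intensities argue against unequal infection or protein abundance as explanations, while blinded scoring and agreement across three independent experiments make the comparison credible. We would conclude that functional vBcl-2 limits autophagosome accumulation in infected NIH3T3 cells at 18 hours, as measured by GFP-LC3 puncta. Without its activity, infection raises the punctate fraction from about 20% to 50%, roughly 2.5-fold. With it, the fraction stays at the uninfected baseline.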